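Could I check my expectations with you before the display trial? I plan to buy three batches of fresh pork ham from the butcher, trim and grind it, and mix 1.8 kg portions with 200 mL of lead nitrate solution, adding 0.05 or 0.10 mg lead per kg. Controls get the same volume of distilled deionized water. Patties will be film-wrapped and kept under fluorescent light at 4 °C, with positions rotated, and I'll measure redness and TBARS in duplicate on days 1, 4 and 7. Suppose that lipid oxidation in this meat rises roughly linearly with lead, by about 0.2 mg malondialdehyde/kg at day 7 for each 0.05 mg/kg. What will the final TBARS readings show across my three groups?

The ingredient worth checking first is the nitrate, because your controls don't receive it and meat bacteria can reduce it to nitrite. Nitrite suppresses lipid oxidation, affects colour and can lower TBARS readings by reacting with malondialdehyde. However, lead nitrate carries about 0.6 mg of nitrate per mg of lead, so your highest dose adds only 0.06 mg/kg. Even complete conversion would give less than 0.05 mg/kg of nitrite. Colour effects need roughly a few mg/kg and useful antioxidant effects usually need tens, so this is far too little to flatten your trend.

The water also dilutes the meat, making up a tenth of each 2 kg mixture, but it does so equally in all groups. It matters only for how you define the dose. If you calculate lead on the 1.8 kg of meat while your slope refers to finished patties, the steps would be about 0.18 instead of 0.20 mg/kg, which leaves the pattern intact.

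Grinding, oxygen passing through the film and fluorescent light all promote oxidation themselves. They could hide the lead effect if they drove TBARS to a plateau, but that is unlikely in raw pork after a week at 4 °C. With each batch split across treatments and positions rotated, they should mainly set the shared baseline.

On your assumption, day 7 TBARS should be lowest in the controls, about 0.2 mg malondialdehyde/kg higher with 0.05 mg/kg lead, and about 0.4 higher with 0.10 mg/kg. The control value can't be derived from that slope, but if it were 0.5, for illustration, you would read roughly 0.5, 0.7 and 0.9 mg/kg. Your three batches may have different baselines, so the even steps will be clearest against each batch's own control.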